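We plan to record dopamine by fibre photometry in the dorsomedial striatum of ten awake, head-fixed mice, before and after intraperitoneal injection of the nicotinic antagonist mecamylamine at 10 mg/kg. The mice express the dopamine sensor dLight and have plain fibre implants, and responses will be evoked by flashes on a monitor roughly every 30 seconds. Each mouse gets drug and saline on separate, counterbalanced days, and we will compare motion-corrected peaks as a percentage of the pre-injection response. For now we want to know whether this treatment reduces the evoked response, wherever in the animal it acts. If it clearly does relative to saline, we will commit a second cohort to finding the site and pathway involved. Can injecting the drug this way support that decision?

Let's see, 10 mg/kg is about 50 to 60 micromoles per kilogram, and mecamylamine enters the brain readily, so too little block seems unlikely. It should act within minutes and last on the order of an hour. At two flashes a minute, twenty minutes gives you forty trials per mouse, and separate days allow many half-lives for clearance.

That dose will also block autonomic ganglia, so pupils, eyelids, blood pressure and arousal could all change, and the retina has nicotinic receptors too. The flash might simply drive the brain less. But you're asking whether the treatment reduces the response wherever it acts, so those all count as real answers for the second cohort to separate.

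What would mislead you is a smaller optical peak with unchanged dopamine. Could lower blood pressure do that? A sustained change in blood absorption scales the baseline and the transient together, so it largely cancels in ΔF/F. Flash-evoked vascular changes develop over a second or more, mostly after a dopamine peak arriving within a few hundred milliseconds. And any monitor light reaching the fibre should be the same on both days, so it could dilute a percentage reduction but wouldn't create one.

What about the sensor running out of range? Resting dopamine is in the tens of nanomolar, while common dLight variants half-saturate at hundreds or more. The baseline would have to rise severalfold to compress the peaks much, and nicotinic block removes excitatory drive from dopamine neurons. The sensor is also built from a dopamine receptor, so it has no channel pore for mecamylamine to block.

Then there are bleaching, habituation and the disturbance of being injected, but the saline day shares those, and counterbalancing handles order. Altered movement is addressed by head fixation and your motion correction.

So I'd expect a clear drop relative to saline to mean less evoked dopamine, which is all you need at this stage. Inject as planned, and if you see that drop, commit the second cohort.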